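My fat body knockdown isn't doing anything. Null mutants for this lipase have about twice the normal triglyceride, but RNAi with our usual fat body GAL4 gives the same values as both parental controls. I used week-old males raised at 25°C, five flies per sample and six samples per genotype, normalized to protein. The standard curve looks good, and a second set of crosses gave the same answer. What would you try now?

My best bet is incomplete knockdown, since a little residual lipase can be enough. Repeat with UAS-Dicer-2 if it's a long hairpin, keep the adults and their controls at 29°C, and add an independent RNAi line.

The quickest check is qPCR on abdominal carcasses with fat body attached, because whole flies can mask knockdown. Cross the driver to UAS-GFP too, since some larval fat body drivers are weak in adults. If yours is, try Lpp-GAL4 or r4-GAL4.

If the transcript is mostly gone, the lipase may act elsewhere, such as the gut. Try ubiquitous RNAi, and test whether fat body expression rescues the null. Also confirm that the null stays fat over a deficiency, since background strongly affects triglyceride. If RNAi remains weak, use tissue-specific CRISPR.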